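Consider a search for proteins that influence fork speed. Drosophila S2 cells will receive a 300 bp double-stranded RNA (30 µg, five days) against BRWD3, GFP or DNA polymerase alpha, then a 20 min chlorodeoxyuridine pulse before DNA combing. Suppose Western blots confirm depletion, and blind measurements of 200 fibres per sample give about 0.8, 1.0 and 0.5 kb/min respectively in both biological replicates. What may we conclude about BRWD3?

An S2 cell takes up the RNA and dices it into many short guides, some of which could silence unintended transcripts. Neither the GFP control nor the Western excludes this. However, each guide is a small part of the pool, whereas all share BRWD3 as a target. An unintended gene would have to be both substantially depleted and limiting for fork progression. Unless the sequence contains repeats or close matches elsewhere, that is the less likely explanation.

Over five days the cell loses BRWD3 and may alter its chromatin, transcription and cycling. Cells that stop replicating contribute no tracks, so fewer S-phase cells would not alone lower the measured speed, although secondary changes could slow the remaining forks.

During the pulse, depletion persists and active forks lay down roughly 16 kb, against 20 kb in controls, a readily resolved difference. Forks starting or finishing mid-pulse leave shorter tracks, but this affects every sample and would need to shift considerably to explain the gap. The polymerase alpha result shows that the assay detects impaired synthesis.

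The reasonable conclusion is that BRWD3 is probably needed for normal fork progression, with depletion lowering the apparent speed by about 20%. This does not show that it acts directly at forks. A second, non-overlapping RNA would strengthen the attribution.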